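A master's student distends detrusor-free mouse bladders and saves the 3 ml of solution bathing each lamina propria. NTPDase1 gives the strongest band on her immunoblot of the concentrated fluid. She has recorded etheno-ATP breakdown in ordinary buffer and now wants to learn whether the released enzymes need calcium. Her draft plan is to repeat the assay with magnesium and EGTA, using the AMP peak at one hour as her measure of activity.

**1. Why would "AMP is unchanged, so calcium is unnecessary" be the wrong conclusion?**

It would miss two opposing effects. In this mixture, EGTA with magnesium can accelerate ATP hydrolysis and block ADP hydrolysis, so ADP piles up. AMP may still appear normally, possibly because ENPP enzymes make it straight from ATP. NTPDase1's ability to use either ion predicts neither effect.

**2. What experiment should she run?**

Above all, she should supply ATP and ADP in separate tubes.

She harvests in normal buffer and takes out the tissue first, so that ion changes cannot alter release. Using a 10 kDa filter, she reduces each sample to 80 µl, washes twice with its test buffer, and brings it to 200 µl. Controls receive the same spins, which can lower activity.

Her five conditions are both ions (1.8 mM Ca²⁺, 1.2 mM Mg²⁺), calcium only, magnesium plus 5 mM EGTA, EGTA without either ion, and a negative control containing EGTA and 5 mM EDTA.

For each, she incubates 2 µM etheno-ATP and, separately, 2 µM etheno-ADP at 37°C. Aliquots go into cold pH 4 buffer at two-minute intervals for ten minutes, then at wider intervals until an hour. After fluorescence HPLC, she calculates 100 × each species / total etheno-purines.

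**3. How should she interpret the curves?**

She compares entire time courses with matched controls and enzyme-free substrate. Quicker ATP loss points to greater ADP production, while persistence of supplied ADP shows impaired removal. If only ATP yields AMP, an ENPP inhibitor tests the bypass. Because EGTA also captures trace metals, she should try restoring calcium and omitting it without chelator. The mechanism is unproven and laboratories disagree, so her own replicates must establish whether the pattern holds.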